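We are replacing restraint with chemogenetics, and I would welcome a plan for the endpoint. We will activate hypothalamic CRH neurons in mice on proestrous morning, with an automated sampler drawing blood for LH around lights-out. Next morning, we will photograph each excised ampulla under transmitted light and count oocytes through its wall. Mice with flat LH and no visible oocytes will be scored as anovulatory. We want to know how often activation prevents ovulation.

Add a dissection before assigning that score. If activation advances ovulation, evening LH could be flat and the oocytes already beyond your photograph.

Keep both oviducts intact and confirm that controls have ampullary oocytes. Whenever an ampulla looks empty, tease open the entire tube in buffered saline, recording oocyte number and position. Downstream oocytes suggest early ovulation. Score ovulation as undetected by collection only when both tubes are completely searched and empty.

Evidence for this shift is sparse and comes from stressed mice, so confirm any suspected advance by collecting another cohort earlier.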